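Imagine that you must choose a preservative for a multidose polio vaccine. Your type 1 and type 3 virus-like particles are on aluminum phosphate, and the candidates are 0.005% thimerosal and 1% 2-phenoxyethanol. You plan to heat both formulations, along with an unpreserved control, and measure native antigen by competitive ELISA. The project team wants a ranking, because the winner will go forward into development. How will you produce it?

Most of you would read everything against the unpreserved standard and pick the highest number. But that assumes one curve shape. Phenoxyethanol and the adjuvant leave the shape essentially alone, while thimerosal lowers the maximum and changes the slope in unheated material. Since weak signal means abundant antigen here, thimerosal could win undeservedly.

So, before ranking, run dilutions of antigen-free placebo and unstressed full- and half-dose samples, with and without thimerosal. Perhaps it disturbs the coating or antibody, or perhaps the particles themselves. A drop in placebo signal demonstrates interference, whereas an effect limited to antigen wells makes sample damage the thing to pursue.

With interference, begin by testing an identically formulated 4 °C reference. Hold its fitted plateaus and slope constant, and take 100 times its EC50 divided by the sample's. Demand 80–120% recovery and relative standard deviation within 20%.

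Now, a preservative that had already harmed that reference could still score beautifully. Give the unpreserved arm its own reference, and name a winner only after comparing the references with the interference removed.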